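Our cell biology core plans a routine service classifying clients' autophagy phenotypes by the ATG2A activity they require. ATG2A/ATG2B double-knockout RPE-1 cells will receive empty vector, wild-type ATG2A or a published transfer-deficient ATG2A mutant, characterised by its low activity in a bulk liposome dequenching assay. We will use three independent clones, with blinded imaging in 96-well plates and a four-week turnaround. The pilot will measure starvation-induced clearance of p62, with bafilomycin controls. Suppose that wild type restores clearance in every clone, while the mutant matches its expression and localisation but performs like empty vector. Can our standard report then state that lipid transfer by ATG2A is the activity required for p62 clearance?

I need to separate what the rescue shows from what the mutant's label implies. Wild-type rescue in three clones makes a clonal accident or off-target edit unlikely. Bafilomycin ties the p62 loss to lysosomal degradation, and blinding deals with scoring bias. Matched expression and localisation argue against the mutant simply being absent or misplaced. I would accept that the mutations disable something ATG2A needs for p62 clearance.

Is that something lipid transfer? The only stated link is low activity in a bulk dequenching assay. Fluorescence rises when labelled lipids are diluted, which can happen through transfer, but also through hemifusion, fusion or extraction of probe into protein. The signal also depends on how well the protein binds and tethers liposomes. The original work may have controlled for these, but I cannot tell that from the description.

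Even granting a true transfer defect, I need it to be selective. ATG2A also tethers membranes and engages partners including WIPI4 and ATG9A. Substitutions along its lipid-binding groove could alter its shape or these interactions while leaving enough targeting intact for normal localisation. Such a protein would reach the right place, score poorly in dequenching and behave like empty vector, exactly as in the supposed pilot. More clones would only repeat the ambiguity, because they all receive the same mutant.

Lipid transfer is a plausible explanation, given ATG2A's long hydrophobic channel. But this service would classify phenotypes by the activity they require, so distinguishing transfer from the other functions is the very thing clients would be buying. Any hidden second defect would be carried into every report.

I think the risk of misattribution is too substantial for that sentence to be standard. I would run the pilot and report that p62 clearance in this background is restored by wild-type ATG2A but not by the named mutant, consistent with a role for lipid transfer. I would offer the stronger classification only after a one-off validation showing that the mutant loses genuine transfer while retaining tethering and partner binding.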